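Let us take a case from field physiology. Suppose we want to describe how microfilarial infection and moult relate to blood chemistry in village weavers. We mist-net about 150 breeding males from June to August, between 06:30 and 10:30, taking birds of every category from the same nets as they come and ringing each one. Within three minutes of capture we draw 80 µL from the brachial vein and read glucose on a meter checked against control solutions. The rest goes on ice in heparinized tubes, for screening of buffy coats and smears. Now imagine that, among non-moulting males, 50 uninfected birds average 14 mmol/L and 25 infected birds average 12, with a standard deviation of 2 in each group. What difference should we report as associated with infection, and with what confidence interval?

Glucose can change over a morning as birds feed, so capture time deserves consideration. To explain a gap of 2 mmol/L, however, it would have to differ systematically between groups. Even with an illustrative drift of 2 mmol/L across the four hours, the groups would need to be caught at opposite ends of the morning. Since all birds come from the same nets as they arrive, a large imbalance is unlikely, and a half-hour difference would contribute only about 0.25 mmol/L.

Haematocrit can also affect a whole-blood meter in a way that control solutions do not reveal. A bias of about 14% would require a large haematocrit difference, whereas microfilarial infections in birds are usually mild. Anaemia also tends to raise meter readings, which would work against the observed difference.

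The estimate is therefore 12 − 14 = −2 mmol/L. With a pooled standard deviation of 2, its standard error is 2 × √(1/50 + 1/25) = 0.49, and t = 1.99 on 73 degrees of freedom gives a margin of 0.98. Among non-moulting males, infection is associated with glucose that is 2.0 mmol/L lower, with a 95% confidence interval of 1.0 to 3.0 mmol/L lower.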